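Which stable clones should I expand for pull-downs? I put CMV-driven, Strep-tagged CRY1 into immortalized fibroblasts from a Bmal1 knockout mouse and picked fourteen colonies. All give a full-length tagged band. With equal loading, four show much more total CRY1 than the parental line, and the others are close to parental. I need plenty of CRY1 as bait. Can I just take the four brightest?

Yes, take those four. Choosing by abundance becomes risky when CRY1 is expressed in cells with an intact feedback loop. There it inhibits CLOCK-BMAL1, cutting production of native CRY1 and the PER proteins that stabilize it, so a functional clone can contain less total CRY1 than its parent. Your fibroblasts have no BMAL1, so that transcription is already missing and the transgene cannot take it away. Band intensity is a sensible guide here. Confirm the result with fresh lysates, freeze early stocks, and start your pull-downs.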